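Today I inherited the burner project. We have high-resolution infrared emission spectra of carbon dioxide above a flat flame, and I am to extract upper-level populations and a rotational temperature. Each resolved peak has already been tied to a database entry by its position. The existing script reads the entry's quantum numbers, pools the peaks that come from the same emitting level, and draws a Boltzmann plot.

The pooling is what worries me, because the script gets upper J from the branch letter. A database entry can sit exactly on my peak, with the right strength and lower state, and still have the wrong letter. I would then be combining light from different levels.

So I will first follow the reference codes to the source list. I will find each entry there using only its exact lower state, its position to 0.005 cm⁻¹ and its tabulated intensity to a factor of two, at matching temperature and abundance. Once the matches prove unique and survive changes of tolerance, I can compare upper labels.

Where they conflict, lower energy plus wavenumber gives the emitting level's energy. Whichever allowed, trusted level at J″ − 1, J″ or J″ + 1 has that energy makes the line P, R or Q according to whether J′ is below, above or equal to J″. I will check the raw records, store corrected branches and parities beside the old ones, and then pool.

I have no evidence that carbon dioxide entries are affected. If conflicts are negligible, the script can run unchanged.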